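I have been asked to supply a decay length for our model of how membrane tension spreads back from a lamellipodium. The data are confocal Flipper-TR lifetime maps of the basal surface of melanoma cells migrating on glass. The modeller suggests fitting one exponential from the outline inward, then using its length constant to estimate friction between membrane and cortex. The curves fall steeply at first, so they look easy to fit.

That steep start would dominate my fit and exaggerate the friction. Glass-adhered membrane reads roughly 0.25 ns below free membrane, and outline pixels include both, so even a motionless edge has a 1–2 µm rim. I would be handing over a length set largely by imaging geometry.

I need shape-matched, actin-arrested cells, so I can calculate τ_untreated(d) − τ_arrested(d) at each distance. Until then, I will drop the outer 2 µm. I expect protrusion to give a roughly linear decline over about 10 µm, and that slope and reach are what the modeller should get.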